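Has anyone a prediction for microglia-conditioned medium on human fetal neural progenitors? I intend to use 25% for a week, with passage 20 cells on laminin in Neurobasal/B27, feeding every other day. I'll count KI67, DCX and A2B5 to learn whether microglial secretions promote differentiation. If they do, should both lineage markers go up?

Your prediction depends on the recipients as much as the secretions, and you are sampling them in a single state. Medium and time in culture can restrict which responses cells display, so a real activity may register on one stain and miss the rest.

I would therefore be unsurprised by lower KI67 with level DCX and A2B5, which could make you dismiss a differentiation signal. That's only a suspicion for your cells. It comes from limited evidence on embryonic stem cell-derived neural stem cells given monocyte-conditioned medium, where Neurobasal/B27 can mask differentiation despite reduced proliferation, and long passaging can eliminate the glial response. The cause hasn't been identified.

To find out, obtain cells below passage 10 and test one conditioned batch in both your current medium and KnockOut DMEM/F-12 with 2% B27. Give each base cell-free controls and a known inducer. Take flat markers seriously only if they persist in both bases while the inducer succeeds.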